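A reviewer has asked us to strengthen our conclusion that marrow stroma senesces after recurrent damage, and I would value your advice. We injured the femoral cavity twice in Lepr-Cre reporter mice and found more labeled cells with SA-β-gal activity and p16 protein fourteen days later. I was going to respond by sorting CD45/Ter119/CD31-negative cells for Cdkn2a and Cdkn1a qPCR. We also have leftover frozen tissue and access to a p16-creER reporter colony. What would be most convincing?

Lepr-Cre labels both stromal cells and the adipocytes they become, and after recurrent injury those adipocytes appear to hold most of the p16 and SA-β-gal. Your proposed sort would discard most of them and leave a mixed population. Both transcripts could increase without revealing what you saw in sections.

Start with the frozen tissue, which matters most. Pair each marker with perilipin and LepR staining, and use optical stacks to match nuclei to cells. Count labeled adipocytes, perilipin-negative LepR-positive stroma and remaining cells separately. Give the reviewer three values per type and animal: abundance per marrow area, positives divided by cells of that type, and positives divided by all labeled positives. Include sex-matched controls.

Next, injure a separate p16-creER reporter cohort on the same schedule. Give tamoxifen two days before collection and apply both identity stains. This independent check is worthwhile because the pattern is documented only narrowly.

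If the stromal positive rate has not risen, withdraw the stromal claim. If it has, report that increase alongside the adipocyte share, so readers can see which population carries most of the signal.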